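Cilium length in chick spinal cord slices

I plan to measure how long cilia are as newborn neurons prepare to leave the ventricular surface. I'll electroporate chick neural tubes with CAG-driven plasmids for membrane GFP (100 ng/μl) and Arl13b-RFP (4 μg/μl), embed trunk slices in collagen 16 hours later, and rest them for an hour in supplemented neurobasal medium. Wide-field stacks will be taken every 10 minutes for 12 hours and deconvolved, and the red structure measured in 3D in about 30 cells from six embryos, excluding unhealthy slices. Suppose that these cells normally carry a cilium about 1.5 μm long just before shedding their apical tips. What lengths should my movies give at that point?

The first thing I ask is whether the red marker leaves the cilium as it found it. Arl13b is a small GTPase that regulates ciliary membrane traffic and growth. Losing it shortens cilia, and overexpressing it, including as a fluorescent fusion, lengthens them in a dose-dependent way. So how much is going in? Here it is 4 μg/μl under the strong CAG promoter, forty times the concentration that suffices for the membrane label. The cells have 17 to 29 hours to express it before they are measured, and many will divide and rebuild their cilia in that time. An extra half micrometre would already be a one-third error, and strong Arl13b expression can readily add more than that. Excluding unhealthy slices won't help, because cells with long cilia can look perfectly well, and choosing clearly visible cilia will favour high expressers.

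I also wonder about the optics. Wide-field axial resolution in tissue is roughly a micrometre even with deconvolution, so a 1.5 μm cilium pointing along the optical axis will be poorly measured. For cilia lying near the image plane, though, I would expect errors of only a few tenths of a micrometre, smaller than the likely effect of the marker.

I therefore expect the movies to give lengths clearly above 1.5 μm, as a rough estimate 2 to 4 μm, with a wide spread and the longest cilia in the strongest expressers. Those cilia would really be that long, but because of the reporter. To recover the normal length, I would titrate Arl13b-RFP down to the lowest trackable dose, starting around 100 to 200 ng/μl. I would then check it against endogenous Arl13b staining in fixed, unelectroporated cells at the same stage of delamination, for example on the opposite side of the tube, before trusting the live lengths.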